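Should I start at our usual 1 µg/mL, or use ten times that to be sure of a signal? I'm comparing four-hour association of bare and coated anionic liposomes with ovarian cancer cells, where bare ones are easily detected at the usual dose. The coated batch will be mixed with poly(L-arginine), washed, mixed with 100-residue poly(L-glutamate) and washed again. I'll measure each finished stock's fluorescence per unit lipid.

Best answer: Dye loss during washing won't mislead you, since you measure the final brightness. The stronger argument for extra material would be that a polymer coat can hide a surface cells normally bind. Densely end-grafted poly(L-glutamate) does reduce association about tenfold in one ovarian line, probably because the chains stand up as a brush.

That arrangement requires chains anchored by one end. Yours will be adsorbed along their length onto a polycation, the format that raises association about tenfold in that same line. Your own comparison will give the figure for your cells, and there is no grafting penalty to budget for. Run both at 1 µg/mL.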